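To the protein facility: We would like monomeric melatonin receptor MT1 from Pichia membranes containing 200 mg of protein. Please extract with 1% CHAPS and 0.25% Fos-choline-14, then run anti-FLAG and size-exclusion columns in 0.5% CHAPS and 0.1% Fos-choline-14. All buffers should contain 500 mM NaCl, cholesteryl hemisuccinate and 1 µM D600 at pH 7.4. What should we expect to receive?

Thank you for the details. Your buffers pair an ingredient that separates proteins with one that keeps them working, and give the second a large majority. A protective ingredient keeps its shortcomings when mixed. If it disperses material poorly by itself, a blend dominated by it may do the same, probably because protein and lipid remain partly undissolved.

For MT1, Fos-choline-14 alone gives inactive monomers, and CHAPS alone gives active oligomers. At your four- to fivefold excess of CHAPS, expect oligomers or aggregates. They may bind ligand and look uniform, so you could easily accept the wrong product.

A little CHAPS is enough to preserve binding. It can sit well below its critical micelle concentration of about 0.5%, since Fos-choline-14 provides the micelles. We suggest keeping Fos-choline-14 at least equal to it by weight, which should give you 300–400 µg of receptor, though only about a tenth will register as active. With your agreement, we will extract in 0.25% Fos-choline-14 and 0.1% CHAPS, run both columns in 0.1% of each, and collect the monomer fractions, checking their size by negative-stain electron microscopy.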